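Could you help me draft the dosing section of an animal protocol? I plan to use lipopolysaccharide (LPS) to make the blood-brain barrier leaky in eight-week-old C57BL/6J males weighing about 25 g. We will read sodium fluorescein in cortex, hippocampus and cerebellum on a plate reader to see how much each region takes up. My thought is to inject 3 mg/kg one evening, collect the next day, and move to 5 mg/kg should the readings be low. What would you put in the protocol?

I would remove the move to 5 mg/kg and write in 2 mg/kg on two consecutive evenings. With one evening injection, your mice may go from too little leak at 3 mg/kg to dying at 5 mg/kg, with nothing useful between. The two smaller doses produce leak in all three of your regions. Deaths appear to be rare, though the evidence on survival is limited.

Labs get different results with these schedules, so begin with a small pilot using your own colony and LPS lot.

1. Set up four groups: 3 mg/kg once, 2 mg/kg twice, and a PBS group matched to each schedule. Have humane endpoints approved beforehand.
2. House the mice on 12 hours of light and 12 of dark. Make O55:B5 LPS at 0.5 mg/mL in PBS from stock thawed no more than twice.
3. Inject intraperitoneally under red light, one hour after lights-off. Keep to that hour, because morning dosing gives less leak. A 25 g mouse needs 100 µL for 2 mg/kg or 150 µL for 3 mg/kg.
4. Give the two-dose group and its controls the same volumes the next evening, based on the first day's weights.
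5. Twenty-four hours after each animal's last injection, record survival and give 100 µL of 100 mg/mL sodium fluorescein subcutaneously.
6. Wait 45 minutes, then anesthetize, collect serum, perfuse and dissect.
7. For each region, divide fluorescein per gram of tissue by fluorescein per microliter of serum.

If the single injection is survivable and gives uptake clearly above its controls, keep it. If neither schedule works, examine the room lighting, LPS potency and assay before touching the dose. If only the two-evening schedule gives clear, survivable leak, use it for your regional study.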